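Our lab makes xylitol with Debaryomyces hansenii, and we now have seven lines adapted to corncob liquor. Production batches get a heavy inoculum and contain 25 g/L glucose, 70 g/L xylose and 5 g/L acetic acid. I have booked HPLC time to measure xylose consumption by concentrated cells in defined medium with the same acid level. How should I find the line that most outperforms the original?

Prepare a glucose-grown and a xylose-grown inoculum of every line and the original, harvesting before either sugar is spent. Your batches make cells move from glucose to xylose in acid. Adaptation may have sped up that move, and xylose-grown cells have already made it.

For each inoculum, divide xylose used by hours and average biomass. Use the same window throughout, including the lag and stopping before xylose runs out. If the two rankings differ, follow the glucose-grown one, then verify xylitol yield in production medium. A reversal is only a possibility in this species, and the paired inocula will check it.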